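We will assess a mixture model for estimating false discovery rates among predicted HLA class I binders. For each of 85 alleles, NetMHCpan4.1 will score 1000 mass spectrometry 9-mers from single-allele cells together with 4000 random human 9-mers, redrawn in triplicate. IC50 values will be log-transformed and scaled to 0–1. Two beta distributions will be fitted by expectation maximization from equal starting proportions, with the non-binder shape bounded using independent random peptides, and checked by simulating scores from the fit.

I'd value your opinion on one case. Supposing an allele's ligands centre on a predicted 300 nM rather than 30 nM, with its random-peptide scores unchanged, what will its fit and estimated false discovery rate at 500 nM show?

The fit should still resolve two components, with the binder peak moved towards the non-binders and the binder proportion remaining near 20%. The estimated false discovery rate at 500 nM will be higher, by roughly half as much again, and considerably more ligands will miss the cutoff.

On the usual scale of 1 − log(IC50)/log(50,000), the ligand centre moves from about 0.69 to 0.47, while 500 nM lies at 0.43. Most random peptides score below about 0.2, so the ligands remain distinct from the bulk of the background but now straddle the threshold.

The number of random peptides passing is unchanged, so the rate rises because fewer ligands accompany them. As a rough illustration, a ligand standard deviation of 0.7 log units would let about 960 pass when centred on 30 nM and about 620 when centred on 300 nM. If 1.5% of the random peptides pass, those 60 give a false discovery rate of about 6% in the first case and 9% in the second. The exact values depend on the allele's spread and random-peptide tail.

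Could the fourfold excess of non-binders swamp the shifted peak? That would require ligands to be so scarce, or so weakly scored, that they could be absorbed into the background tail. Here there are 1000 of them, they outnumber random peptides above the cutoff by roughly ten to one in this illustration, and the bounds on the non-binder shape stop that component from stretching to cover them. A much more lopsided mixture would be harder to fit, but the ratio is 1:4 in both cases and should not disturb this comparison.

Scores simulated from the fit should therefore still resemble the observed distribution, with a shallower valley between the peaks. For this allele, 500 nM gives a somewhat less pure list and discards roughly 40% of the real ligands.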